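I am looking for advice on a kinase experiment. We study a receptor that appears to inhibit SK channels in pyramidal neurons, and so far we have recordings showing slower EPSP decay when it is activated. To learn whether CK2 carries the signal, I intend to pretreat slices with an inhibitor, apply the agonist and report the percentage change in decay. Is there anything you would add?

Change your main readout to apamin-sensitive current. Pretreatment alone may stretch the EPSP through an SK-independent action, so your percentage could shrink while the receptor inhibits SK as strongly as ever.

In inhibitor and vehicle groups, record voltage-clamp tail currents before agonist (B), during agonist (A) and after 100 nM apamin (P). The surviving SK fraction is (A − P)/(B − P). If CK2 is required, the inhibitor should raise it toward 1.

Experience varies among labs, so test your inhibitor alone on EPSPs for 20–30 minutes, with and without apamin.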